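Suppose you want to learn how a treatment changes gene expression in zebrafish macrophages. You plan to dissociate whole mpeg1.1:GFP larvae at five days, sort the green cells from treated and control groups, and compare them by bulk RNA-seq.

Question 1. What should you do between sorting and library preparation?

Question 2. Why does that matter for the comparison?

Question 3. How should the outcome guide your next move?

Answer 1. Check purity in both groups. Stain sorted cells by HCR in situ hybridization for *mfap4* and, in another color, non-macrophage markers. Count cells carrying *mfap4* alone.

Answer 2. These sorts also contain cells with neutrophil, metaphocyte, dendritic-like, NK-like and skin/collagen markers, so changing proportions could resemble gene regulation.

Answer 3. Proceed if both groups reach a preset target, such as 95%. Otherwise, try adding a second macrophage reporter. Whether that raises purity without losing subsets is unsettled, so recount and look for excluded macrophages. If purity still falls short, use single-cell sequencing.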